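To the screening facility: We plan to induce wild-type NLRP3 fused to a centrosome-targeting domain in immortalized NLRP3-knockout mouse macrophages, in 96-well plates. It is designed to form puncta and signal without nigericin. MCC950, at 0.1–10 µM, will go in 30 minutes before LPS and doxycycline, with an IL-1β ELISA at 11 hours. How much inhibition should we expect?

Reply: The usual concern is that the drug arrives after inflammasomes have assembled, but yours precedes expression. More important is that activation comes from forced crowding. An inhibitor that stabilizes a resting shape can lose its hold when a scaffold favours another shape.

Here MCC950 keeps the NACHT domain closed, and packing at the centrosome probably loosens it. Expect release near 100% of vehicle throughout, despite the wild-type sequence and early dosing. That could easily be mistaken for signalling that bypasses NACHT.

Such fusions still respond to other NLRP3 inhibitors, so let us add oridonin at 0.5–2.5 µM and CY-09 at 1.5–6 µM on your schedule. Both should give dose-dependent suppression relative to the fusion's own vehicle wells. Please also send cells with unfused NLRP3, for nigericin stimulation, and the R258W mutant, to verify the MCC950. Include a trimerized pyrin domain line, which lacks NACHT, and we will interpret only doses that spare it.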